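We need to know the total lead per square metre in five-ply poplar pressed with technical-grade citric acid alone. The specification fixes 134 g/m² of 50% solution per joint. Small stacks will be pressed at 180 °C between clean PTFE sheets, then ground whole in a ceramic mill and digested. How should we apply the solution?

Stray metal from the equipment is the natural worry, but the PTFE and ceramic deal with that. Your question does resemble one where a gluing habit misleads: when a reagent turns the substrate into the adhesive, coating both sides may not help. Fully coating both poplar faces with citric acid causes delamination, and splitting the dose isn't known to avoid it.

That can spoil a result only if the result depends on the joints. You will grind the entire stack, and it holds the same lead whether its plies stick or separate.

So coat both mating faces as you would with ordinary glue, weighing 67 g/m² of solution onto each. Dry, press, mill everything, and run your usual digestion blanks.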